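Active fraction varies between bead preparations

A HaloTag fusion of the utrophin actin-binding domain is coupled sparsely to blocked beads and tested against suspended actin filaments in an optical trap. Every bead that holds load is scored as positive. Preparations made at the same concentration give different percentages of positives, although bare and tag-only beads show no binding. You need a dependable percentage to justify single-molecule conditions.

Possible cause: Some positives may be beads that bind once and then fall silent, probably because load removes fusion protein that was merely adsorbed. Covalent coupling and blocking do not rule this out, and your controls lack the domain needed to show it.

Test: Prepare beads without HaloTag ligand, then block, incubate with the utrophin fusion, wash and assay exactly as before. Isolated events on these beads point to adsorption. Evidence for the effect is only qualitative, so check each preparation.

Fix: Rescore with a minimum of two separate loaded events per positive. Keep single-event beads among those tested, note their number, and omit their lifetimes, which may be too short. Maintain filament contact for about 6/k, where k is the event rate on repeating beads, to miss under 2% of real molecules. If ligand-free beads still score positive, increase washing or the minimum. Then adjust the dilution until about one bead in ten qualifies.

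Exception: Do not rescore this way if pulling permanently changes your construct or it rebinds too slowly to observe.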